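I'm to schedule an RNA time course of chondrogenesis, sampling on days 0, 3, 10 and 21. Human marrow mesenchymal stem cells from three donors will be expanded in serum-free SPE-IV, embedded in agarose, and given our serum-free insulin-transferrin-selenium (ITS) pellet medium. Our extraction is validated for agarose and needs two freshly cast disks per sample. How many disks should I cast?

Getting clean RNA out of the gel would worry most people, but our extraction is already validated for it.

Simple multiplication assumes that cells fed adequately as a mass will persist when spread apart. Without contact or anchorage, though, cells may die in an otherwise sufficient medium. My later disks could yield too little RNA, and their apparent differentiation programme could partly reflect stress and selection. Pooling extra disks wouldn't remove that bias.

The medium has to be settled first. Unlike chondrocytes, these stem cells can die in agarose on ITS pellet medium, for reasons still unproven. A 5% share of SPE-IV supports survival and still lets them convert, so it goes into every feed. Four harvests need eight disks per donor. I'll add four for intact live/dead staining on day 10, two of them unsupplemented, and two spares. That makes fourteen per donor, or 42 disks, with all but six assigned to medium containing 5% SPE-IV.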